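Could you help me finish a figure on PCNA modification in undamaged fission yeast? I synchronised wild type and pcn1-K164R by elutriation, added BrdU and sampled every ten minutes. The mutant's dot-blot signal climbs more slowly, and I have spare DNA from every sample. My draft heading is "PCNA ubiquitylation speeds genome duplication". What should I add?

That heading credits ubiquitylation with a slowdown that probably comes from partly defective PCNA. Cells without the ubiquitin ligase Rad18 progress almost normally in bulk. K164R also lowers DNA-bound Polε, which deleting Rad18 or the SUMO ligase Pli1 does not detectably do. For now, write "K164R impairs replication and is probably hypomorphic".

1. Repeat with rad18Δ, pli1Δ and rad18Δ K164R alongside your pair. Results vary between labs, so check this pattern in your background.
2. Score entry into S phase separately from progression. Credit ubiquitylation only where rad18Δ and K164R share a defect and the double is no worse.
3. Build the figure around rad18Δ. Sequence its BrdU immunoprecipitates and those of wild type, and calculate depth-normalised enrichment over unreplicated input in 300 bp bins.
4. Multiply by global progress, G (dot-blot signal over final signal), and divide by each bin's fully replicated enrichment.
5. Fit cumulative normal curves against G and compare at 0.25, 0.5 and 0.75.

Expect late regions to lag in rad18Δ. Support that by testing for reduced loaded PCNA and extra single-stranded gaps.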